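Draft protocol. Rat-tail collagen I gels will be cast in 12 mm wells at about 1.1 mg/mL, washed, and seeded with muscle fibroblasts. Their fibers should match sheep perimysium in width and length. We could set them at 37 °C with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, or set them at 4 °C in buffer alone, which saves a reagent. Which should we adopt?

Comments. Both routes steer assembly, one by restricting space and the other by lowering temperature. Two controls that push a structure in the same direction may have quite different reach, which matters when the goal is an absolute dimension.

Cold is the familiar choice, and one might fear that PEG would seed many small fibers. In this system, though, the cold route gives the smaller fibers, so saving a reagent risks an undersized model labeled as perimysium.

Adopt the PEG route. At full occupancy, 8 kDa produces long, thick bundles comparable to that tissue. Specify the size when ordering, because heavier grades give shorter, thinner fibers, possibly by making the mixture too viscous for easy assembly. Ordinary uncrowded gels are finer still.

1. Dissolve 8 kDa PEG in PBS at about 400 mg/mL. Try concentrations on either side, since this estimate assumes a 2.5 nm radius.
2. Combine it 1:1 with 2.25 mg/mL collagen neutralized to pH 7.5.
3. Incubate for one hour at 37 °C, then wash twice with PBS.
4. Compare reflectance images with Picrosirius red-stained perimysium by ridge detection. If the fibers overshoot, increase the PEG molecular weight while holding occupancy constant.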